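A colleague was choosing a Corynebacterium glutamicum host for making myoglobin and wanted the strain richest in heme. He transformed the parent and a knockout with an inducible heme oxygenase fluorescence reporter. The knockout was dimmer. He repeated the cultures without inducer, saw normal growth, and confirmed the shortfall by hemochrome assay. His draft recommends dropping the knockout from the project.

The recommendation is premature, because every culture he assayed carried a heme-consuming construct that the production host will lack. Withholding inducer can leave some oxygenase, which may affect the knockout differently, and the hemochrome assay simply measured those same cells. Without the reporter, the knockout could even be the richer host. He should grow both strains plasmid-free alongside the induced and uninduced transformants, measure heme chemically per biomass in biological replicates, and choose using the plasmid-free knockout-to-parent ratio. So far, he has shown a shortfall only in reporter-carrying cells.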